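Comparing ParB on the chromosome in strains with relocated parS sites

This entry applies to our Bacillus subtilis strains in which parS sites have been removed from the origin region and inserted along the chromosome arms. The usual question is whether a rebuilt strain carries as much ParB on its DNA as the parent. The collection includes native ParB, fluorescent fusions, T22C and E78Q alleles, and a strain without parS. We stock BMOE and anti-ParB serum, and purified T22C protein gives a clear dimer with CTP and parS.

1. Choose ChIP-qPCR as the primary assay, and do not score loading from T22C dimers. The dimer requires a closed N-terminal gate, whereas much of the ParB in cellular partition complexes appears to be open. Even the parent, with bright foci and all its sites, gives a barely detectable band. The behavior of purified protein does not carry over to cells.

2. Keep CTP hydrolysis intact. E78Q and E111Q produce plenty of dimer, but they close largely without parS and accumulate as closed clamps off DNA. They also reduce occupancy at parS and widen the enriched region, so they cannot stand in for normal ParB.

3. Immunoprecipitate native ParB from fixed, sheared samples with the antiserum, keeping an input aliquot from each. Tags can reduce enrichment.

4. Calculate recovery relative to input at each original and relocated site, its flanks and a locus far from all of them. Process the strain without parS alongside, because it shows how much recovery occurs without specific loading.

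5. When totals are needed, sequence the ChIP and input samples, ideally with a spike-in to put the strains on one scale. Set windows from the observed profiles and add up the background-subtracted signal over every enriched region. Heights alone confuse amount with spreading. Report relative occupancy, since this is not a molecule count.

6. Image fluorescent ParB and divide the signal in foci by the whole-cell signal. This gives a check that does not depend on antibody recovery.

7. Reserve BMOE for questions about conformation, and begin with strains having all or none of the strong sites. Treat chilled ParB-HaloTag cells with 0.5 mM BMOE for 15 minutes on ice, quench, label and run SDS-PAGE. Divide all dimer bands by total ParB, counting internally cross-linked protein as monomer. Include E279C to verify the chemistry, and test other strains only if the extremes separate.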